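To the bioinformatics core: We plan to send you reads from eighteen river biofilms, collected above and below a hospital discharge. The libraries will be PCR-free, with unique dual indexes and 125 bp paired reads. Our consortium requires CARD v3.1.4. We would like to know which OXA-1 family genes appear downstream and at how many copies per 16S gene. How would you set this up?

Index hopping from downstream libraries into upstream ones is the usual fear, but your unique dual indexes let us filter those reads out.

Our attention goes to the reference list, whose entries share stretches much longer than a read. With any such list, the reported match may be just one of several equally good ones. Entries that are cut-down versions of others make this worse, because they add names without adding any distinguishing sequence.

In your required release, OXA-33 and OXA-140 are both cut-down OXA-4. Taken at face value, hits to them would suggest that the discharge introduces two modestly abundant genes when it may introduce one abundant gene with a different name.

We propose to align the references that receive hits against their family and combine contained entries with the full-length allele. For that pair, the candidate is OXA-4, however much more familiar OXA-1 is in hospitals. We will assemble each biofilm separately, check the complete gene against full-length references, and map reads back to verify the distinguishing bases. Each read will count once, with gene and 16S counts divided by their respective lengths. You will receive the family, the supported allele and a record of the merged labels.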